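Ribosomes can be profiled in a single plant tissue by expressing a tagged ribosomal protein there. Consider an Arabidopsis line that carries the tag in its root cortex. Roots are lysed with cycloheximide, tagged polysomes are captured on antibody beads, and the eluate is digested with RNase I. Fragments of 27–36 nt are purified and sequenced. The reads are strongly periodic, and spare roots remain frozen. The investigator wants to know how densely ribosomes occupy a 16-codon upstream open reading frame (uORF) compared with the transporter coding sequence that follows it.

A ribosome protects about 28–36 nt when its A-site is occupied, but only about 21–25 nt when that site is vacant, a state inferred from footprint geometry. Cycloheximide does not eliminate the short class, and a 27–36 nt selection discards it however the ribosomes were captured.

Short footprints can be enriched near start codons. Evidence from just one laboratory extends this to roughly the first 25 codons, stop codons and 5′ leaders. A 16-codon uORF contains little else, so its relative occupancy is probably underestimated, even with excellent periodicity. The effect may be slight: short footprints are usually a minority, laboratories disagree, and the uORF bias has not been tested directly. Measure it in the spare roots as follows.

1. Titrate RNase I until a sucrose gradient retains both monosome and disome (ribosome pair) peaks.
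2. Excise about 20–38 nt from monosomes. This is the essential change. Also take 50–75 nt from disomes.
3. Define the size classes by plotting both read ends around stop codons for each length. Short and long footprints should share 5′ ends and differ by about 8–12 nt at their 3′ ends.
4. Confirm that short reads are periodic. Normalize each class separately and look for short-read enrichment at starts, early codons and stops.
5. Calculate short, long and combined reads per codon in each ORF. Ignoring disomes, the corrected uORF-to-main-ORF ratio equals the long-only ratio × (long-footprint fraction on the main ORF ÷ long-footprint fraction on the uORF). Hypothetical fractions of 0.9 and 0.75 would raise it by a fifth. No universal factor exists.
6. Examine disomes separately, since they accumulate at many conserved uORF stops. Their 5′ ends lie about 30 nt upstream of the monosome 5′ end when collided, or 33 and 36 nt upstream when spaced by one and two codons.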